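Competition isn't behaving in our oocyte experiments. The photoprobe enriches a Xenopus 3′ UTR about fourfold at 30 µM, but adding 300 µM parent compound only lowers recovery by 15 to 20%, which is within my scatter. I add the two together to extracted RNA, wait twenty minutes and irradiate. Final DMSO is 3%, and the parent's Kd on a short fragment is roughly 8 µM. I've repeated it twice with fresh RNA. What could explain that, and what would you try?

Most likely, much of the labelling at 30 µM is nonspecific, driven by the photoreactive tag or general stickiness. If both compounds shared a site with similar affinity, that much parent should remove nearly 90% of the specific signal.

Titrate the probe at 1, 3, 10 and 30 µM, adding parent 30 minutes beforehand, and include a tag-only control. Competition appearing at low doses would indicate a specific site masked by background. If your probe carries preinstalled desthiobiotin and that control captures much RNA, the tag or its linker may be sticking, so try an alkyne version and click the tag on after crosslinking.

The parent may also be precipitating, so first spin a 300 µM solution in your buffer and measure the supernatant by absorbance. Work below its solubility limit, and check whether it absorbs at your irradiation wavelength.

If competition still fails, repeat on the short fragment. Success there suggests that the full UTR folds differently or is labelled elsewhere, while failure argues for moving the linker.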